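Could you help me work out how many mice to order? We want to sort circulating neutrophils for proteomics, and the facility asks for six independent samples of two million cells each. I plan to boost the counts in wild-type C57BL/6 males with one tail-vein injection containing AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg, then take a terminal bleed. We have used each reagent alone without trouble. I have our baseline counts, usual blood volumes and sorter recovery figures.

Change the injection schedule before you calculate the order. Those doses can rapidly kill mice when given together, wild types included, even though each is tolerated alone. Giving AMD3100 20 minutes ahead has caused no apparent harm.

1. Prepare separate syringes. Give AMD3100, time 20 minutes, and then give CXCL1 intravenously. Call the CXCL1 injection time zero. Do not assume that a shorter gap or the reverse order is safe.

2. Pilot this in a few mice by your intended routes. The evidence for deaths is slim, other labs' experience is mixed, and the risk in unirradiated animals is unquantified, so check tolerance yourself. Agree on humane endpoints first and observe continuously after the second injection. If you see distress, stop and reconsider dose, route and interval.

3. Include single-agent and vehicle controls, replacing each omitted agent with vehicle at the matching time. The combination mice should remain well and exceed both single-agent groups.

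4. Take small samples before dosing and at one, two and three hours. Record absolute counts, divide each by that animal's baseline, and choose the peak for your harvest.

5. Budget provisionally for 10 to 14 times baseline. Either agent alone gives around eightfold, and their effects roughly add, so the pair buys you at most about twice as many cells. Start with twofold extra dilution when counting combination samples.

6. Calculate yield per mouse as peak neutrophils per mL × mL collected × fraction recovered after sorting. Use ten times your baseline as the peak until you have pilot counts.

7. Divide two million by that yield and round up to get mice per sample. Multiply by six, keeping each mouse in only one pool, and allow for pilot animals and failed injections.

Place the main order once the pilot has confirmed both tolerance and yield.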